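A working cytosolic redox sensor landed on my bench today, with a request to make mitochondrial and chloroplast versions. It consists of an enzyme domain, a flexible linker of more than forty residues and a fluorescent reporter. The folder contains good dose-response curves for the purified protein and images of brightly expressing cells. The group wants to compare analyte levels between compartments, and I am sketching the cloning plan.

The usual plan is to add a targeting peptide and leave everything else alone. Its flaw is that a linker which behaves perfectly in a cuvette and in the cytosol can still prevent organelle accumulation. Nothing in my folder tests that.

I will therefore make a linker of about 30 residues my lead design, with the ordinary cytochrome c oxidase subunit 8 presequence for mitochondria and the pea ferredoxin-NADP+ reductase transit peptide for chloroplasts. The original length goes alongside with the same peptides. Stronger presequences and different linker compositions can wait.

That number rests on qualitative evidence from NTRC–roGFP2 alone, and overshortening might keep my domains from touching, so I will include an intermediate length too.

I will image every variant with an organelle marker. A diffuse glow suggests failed targeting, while no glow could also mean poor expression or degradation. Then I will retest the analyte response of those that localize, build an inactive control with the chosen linker, and calibrate within each organelle before comparing compartments.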